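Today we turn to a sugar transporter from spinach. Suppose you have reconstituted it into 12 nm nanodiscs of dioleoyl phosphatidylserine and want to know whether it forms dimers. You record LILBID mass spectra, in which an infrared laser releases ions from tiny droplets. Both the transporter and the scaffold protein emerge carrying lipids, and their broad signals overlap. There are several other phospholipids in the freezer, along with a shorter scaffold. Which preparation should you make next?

Most of you will reach for phosphatidylcholine, PC, because salt bridges and hydrogen bonds strengthen once water is gone. Surely phosphatidylserine, PS, and phosphatidylglycerol, PG, must cling harder. Yet with dioleoyl chains, all three leave roughly twenty lipids per scaffold, judged by peak width. The scaffold mainly touches tails, which may be why, though that explanation is untested.

So think about chains first. Short, saturated dimyristoyl PG leaves about half as many lipids, whereas PC stays high even with those chains. Going from 12 to 8 nm removes a few more dimyristoyl lipids. Your best candidate is therefore dimyristoyl PG, in the smaller disc if a dimer would fit.

Begin with empty discs, and check their homogeneity by size exclusion. A poorly assembling lipid, such as pure dioleoyl phosphatidylethanolamine, can give a low count without binding weakly. Scaffold trimers or tetramers in a spectrum should also worry you.

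Next, measure in negative-ion mode in 50 mM ammonium acetate near pH 7. Increase the laser energy until you see scaffold monomers with resolved adducts, and leave it there for every sample.

Convert to a mass scale and take full widths at half maximum. Subtract the bare scaffold's width from that of the lipid-bearing monomer, then divide by the mass of one lipid. This count describes spread. For a true mean, divide the centroid shift by the lipid mass, and expect a different number. Check against the resolved adducts, and call a gap of one or two lipids a tie unless replicates separate them.

Finally, reconstitute the transporter and confirm that it remains functional, because headgroups can change both activity and oligomeric state.

These expectations rest on empty discs and one instrument, without error estimates, which is why you run your own controls. They may fail for electrospray, positive ions or specific lipid sites on the transporter.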